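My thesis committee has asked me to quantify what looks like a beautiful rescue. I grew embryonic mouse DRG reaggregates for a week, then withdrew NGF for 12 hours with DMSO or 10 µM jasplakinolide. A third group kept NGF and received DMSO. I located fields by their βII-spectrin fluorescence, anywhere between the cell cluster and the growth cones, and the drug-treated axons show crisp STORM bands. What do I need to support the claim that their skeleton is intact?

You found your fields by looking at spectrin, so any stretch that had lost it was unlikely to be imaged. This matters because 10 µM jasplakinolide keeps most regions periodic while stripping spectrin from some others. Withdrawal alone leaves spectrin present but disordered. Your crisp bands could therefore coexist with reduced coverage.

1. Repeat the experiment with a fourth group given both NGF and the drug, matching exposure times. The depletion has been seen in just one culture system at one dose, and this group will show its size in your hands.

2. Co-stain βIII-tubulin and choose fields with the spectrin channel hidden. Retain every chosen axon that turns out to have spectrin gaps. This is the most important change.

3. Restrict sampling to unbundled axons under 700 nm wide, between about 3 mm from the cluster and 40 µm from the tip. Proximal axons appear poorly periodic even in health. Support for that is limited, so check your healthy group.

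4. Take widefield images, binarize both channels, and reduce tubulin to unbroken centerlines. Align the channels and discard spectrin signal outside axons. Calculate occupancy = spectrin-positive centerline length / total centerline length. Use one threshold based on background, and verify that shifting it preserves the ranking of groups.

5. Bin STORM localizations along each axon at 10 nm. Autocorrelate adjoining 1,900 nm segments, average the curves per axon, and subtract the trough near 95 nm from the peak near 190 nm. State how you treated empty segments and whether including them changes the answer, because they lower the score through absence of protein.

6. Show your committee both measures, after confirming that tubulin runs continuously and in focus through each gap. Reduced amplitude with normal occupancy indicates disassembly in place. Normal amplitude with reduced occupancy indicates preservation with patchy loss. Call the skeleton intact only if both resemble healthy controls.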